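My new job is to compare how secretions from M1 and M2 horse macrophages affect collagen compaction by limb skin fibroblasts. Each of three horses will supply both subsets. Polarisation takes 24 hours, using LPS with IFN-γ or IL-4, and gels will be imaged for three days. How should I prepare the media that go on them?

Variation between horses is the usual fear, but each animal supplies its own comparison. My real difficulty is choosing when to sample an induced response, since turnover can wipe out early differences. After a gene is deleted in mouse sperm precursors, the affected cells can die so quickly that late samples mostly show those that escaped.

If I washed at 24 hours and collected afterwards, I too might see only what remained. In THP-1 cells that removes the M1 cytokine burst and can erase subset differences in compaction. For horses, it's a suspicion to test.

I'll assay the 0–24 and 24–48 hour media, including TNF-α, IL-1β and IL-18. If the contrast fades, I'll rebuild the early secretions from recombinant factors, leaving out the polarising agents because they can alter compaction. Cocktail plus agents must approximate real early medium before I trust a comparison of cocktails alone.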